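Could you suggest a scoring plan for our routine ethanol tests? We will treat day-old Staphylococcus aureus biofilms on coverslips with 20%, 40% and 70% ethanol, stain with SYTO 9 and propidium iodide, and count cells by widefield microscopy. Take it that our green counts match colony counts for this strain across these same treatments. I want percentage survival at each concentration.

Divide green cells by all counted cells on each coverslip, multiply by 100, and average across independent cultures.

That calculation can mislead when ethanol leaves staphylococci as hollow green rings, which are probably damaged but can resemble live cells under widefield optics. Because laboratories get different results, each should check its staining against plating. Your agreement with colony counts supplies that check for this very strain and these treatments, so any rings are not materially inflating survival. Keep your usual scoring and report it without a correction.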